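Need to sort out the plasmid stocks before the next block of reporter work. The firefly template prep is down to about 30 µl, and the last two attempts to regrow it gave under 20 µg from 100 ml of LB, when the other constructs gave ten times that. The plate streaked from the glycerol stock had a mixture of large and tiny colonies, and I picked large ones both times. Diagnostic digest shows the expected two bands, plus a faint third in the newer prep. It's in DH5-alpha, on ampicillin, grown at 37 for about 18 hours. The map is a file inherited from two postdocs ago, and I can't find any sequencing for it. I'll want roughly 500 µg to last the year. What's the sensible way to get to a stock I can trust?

I'd sequence what you have, then retransform into a stable strain and grow it cooler. Mixed colonies, poor yields and an extra band suggest an unstable or burdensome plasmid. The large colonies may well be the ones that have lost or rearranged it.

1. Send the oldest good prep for whole-plasmid nanopore sequencing, typically about 10 µl at 30 ng/µl, and reserve the rest. Check the reporter, its flanking elements and the origin, since a low-copy origin could explain the yield.
2. Transform 1 to 10 ng into NEB Stable or Stbl3. Plate on 100 µg/ml carbenicillin, which holds selection better, and grow at 30°C for 24 hours or more.
3. Miniprep six to eight colonies, favouring small ones but avoiding satellites. Digest them beside the old prep and run uncut DNA too, as the third band could just be incomplete digestion.
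4. Sequence one or two clean clones and make glycerol stocks immediately.
5. Grow 500 ml to 1 litre at 30°C from a fresh starter, harvesting before prolonged stationary phase, and use an endotoxin-free maxiprep. If it stays at the present yield, you'll need about 3 litres.
6. Sequence the final prep, compare it with the old one in a reporter assay, and freeze aliquots.

If every clone rearranges, have the cassette recloned or synthesised in a lower-copy backbone.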